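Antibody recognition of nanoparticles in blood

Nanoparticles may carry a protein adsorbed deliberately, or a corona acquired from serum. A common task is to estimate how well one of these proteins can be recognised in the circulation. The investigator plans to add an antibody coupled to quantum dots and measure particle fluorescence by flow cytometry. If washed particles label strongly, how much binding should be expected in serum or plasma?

Binding can be far lower. In 50% human serum or plasma, expect about 5–20% of the buffer signal, even after free target has been depleted. This applies to transferrin adsorbed on 200 nm polystyrene and to corona IgG on 200 nm polystyrene or 100 nm silica. The figure should not be assumed for other probes, grafted ligands, antifouling coatings, dilute serum or particles below 100 nm.

For IgG on polystyrene, serum hinders binding only while present. Screening by loosely associated proteins, the soft corona, is the probable explanation, although the probe could be fouled or occupied by residual target. Transferrin-coated particles also collect firmly bound proteins, so their loss may reflect lasting coverage.

Measure the difference as follows.

1. Set scatter thresholds to exclude free probe. Begin at 0.5 mg/mL for 200 nm polystyrene or 1 mg/mL for 100 nm silica, and increase until side scatter clears background.
2. Keep that concentration in every sample, restoring it after washes. Each event sums many particles, so losing particles would mimic losing binding.
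3. Titrate the probe in buffer and in 50% target-depleted medium, incubating for one hour at 37 °C with agitation.
4. Read without washing, subtract probe-only blanks, and compare plateaus. If they agree, retain the buffer value.
5. If signal falls, incubate unlabelled particles in depleted medium for an hour, wash, and label in buffer. A low reading indicates epitope loss or persistent coverage.
6. Also label particles in buffer, wash, and read in depleted medium. A low reading indicates optical interference or loss of bound probe.
7. If both controls match buffer, conclude that the medium hinders binding, whether through the particle or the probe.

Buffer labelling remains appropriate for mapping a firmly bound corona, while receptor binding and cell uptake need their own direct assays. For recognition in serum, report both plateaus, each as binding of the stated probe in the stated medium.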